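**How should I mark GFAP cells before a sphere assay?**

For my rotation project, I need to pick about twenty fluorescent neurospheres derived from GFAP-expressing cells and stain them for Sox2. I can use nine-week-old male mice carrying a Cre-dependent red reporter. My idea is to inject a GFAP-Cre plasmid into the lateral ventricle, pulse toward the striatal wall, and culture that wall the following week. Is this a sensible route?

**Best answer**

Electroporation is the natural choice because GFAP-positive stem cells touch the ventricle, but in mice like yours it essentially misses the cells that found spheres. You would get the usual number of spheres, unlabeled, plus short-lived red clusters of 5-10 cells at most. The plasmid mainly marks quiescent surface cells. Replacing its promoter with Nestin or CAG does not help, and the few red neurons that appear in the olfactory bulb do not show that you have reached sphere founders.

What matters is how Cre gets there. A tamoxifen-induced transgene gives full-sized labeled spheres, at the price of marking GFAP-positive cells throughout the niche. Your Sox2 staining does not depend on ventricular contact, so accept that trade.

Cross hGFAP-CreERT2 to Rosa26-stop-Tomato and gavage the adult offspring twice with tamoxifen in 9:1 corn oil:ethanol, at your approved dose. Dissociate the wall seven days later, grow it in 20 ng/ml EGF, and feed weekly with EGF and 2% B27. Pick your twenty from the full-sized red spheres, leaving the small clusters behind.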